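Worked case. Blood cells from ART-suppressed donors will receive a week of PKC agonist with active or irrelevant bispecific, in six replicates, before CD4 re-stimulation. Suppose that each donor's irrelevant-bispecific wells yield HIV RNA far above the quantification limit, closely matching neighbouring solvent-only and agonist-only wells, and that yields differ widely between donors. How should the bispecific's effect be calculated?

The denominator comes from drug-treated cultures. Such a baseline can shrink an apparent effect if it has already shifted the way the treatment should, and in some donors a PKC agonist does lower re-stimulated RNA by itself.

That would put the control below the solvent wells. Here they agree in every donor, with ample room for a further fall, so the ordinary analysis stands.

Within each donor, take the median for active bispecific, T, and for irrelevant bispecific, C. Report 100 × (1 − T/C), compare the replicates by a rank test, and summarise all donors together without adjustment.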